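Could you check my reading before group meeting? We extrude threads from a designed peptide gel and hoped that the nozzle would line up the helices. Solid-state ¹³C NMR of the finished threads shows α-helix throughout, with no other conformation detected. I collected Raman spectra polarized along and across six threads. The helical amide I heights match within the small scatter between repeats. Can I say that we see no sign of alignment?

Yes, that is a sound reading. Equal amide I heights can deceive when a fiber holds both α- and 3₁-helices, because their overlapping signals have opposite polarization and can cancel. That situation calls for the other helical bands. Your NMR shows only α-helix in the finished material, so there is no second population to offset it, and amide I answers your question directly.

I would finish the analysis in the ordinary way.

1. Fit each pair of amide I profiles with common positions, widths and shapes, without rescaling either spectrum separately.
2. Use the helix heights to obtain P = (I∥ − I⊥)/(I∥ + I⊥).
3. Show the mean and uncertainty across your threads. Perfectly axial α-helices would give roughly +0.7, so substantial alignment would be easy to see.

Your slide can say, "No preferred helix orientation was detected." That wording allows for the usual limitation that two polarizations assume symmetry about the thread and can miss certain tilts. If you try a narrower nozzle or add a drawing step, look for P to rise above zero.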